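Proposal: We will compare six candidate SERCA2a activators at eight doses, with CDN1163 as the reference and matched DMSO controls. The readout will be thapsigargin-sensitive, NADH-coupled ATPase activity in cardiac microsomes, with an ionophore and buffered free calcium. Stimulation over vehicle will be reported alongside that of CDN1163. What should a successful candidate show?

Review: Comparing everything with one reference raises the question of whether that reference moves the signal by a second route. If so, selective candidates can seem inferior. That is a real concern in HL-1 caffeine assays, where 2 h with CDN1163 extends half-decay from about 3 s to as long as 50 s, possibly through slower Na⁺/Ca²⁺ exchange, while other activators stay at 3–5 s. There, one scores amplitude against vehicle and checks every well's decay.

That distortion needs a signal shaped by calcium leaving a cell. Yours is ATP turnover at a calcium concentration fixed by the buffer, with thapsigargin identifying SERCA's share, so cellular clearance cannot contribute. Expect a successful candidate to speed the thapsigargin-sensitive fall in absorbance at 340 nm as its dose rises. Keep the CDN1163 comparison and proceed as written.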